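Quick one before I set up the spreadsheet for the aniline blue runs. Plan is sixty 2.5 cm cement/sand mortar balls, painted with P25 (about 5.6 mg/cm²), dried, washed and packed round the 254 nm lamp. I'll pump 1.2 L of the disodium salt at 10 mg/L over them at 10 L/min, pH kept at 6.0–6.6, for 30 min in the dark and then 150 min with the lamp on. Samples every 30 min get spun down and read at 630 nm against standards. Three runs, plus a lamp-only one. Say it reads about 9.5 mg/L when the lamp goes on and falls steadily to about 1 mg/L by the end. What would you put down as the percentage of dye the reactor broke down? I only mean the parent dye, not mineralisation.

I'd put down about 89%, calculated from lamp-on: (9.5 − 1)/9.5. Give the 5% dark loss its own column, and list overall removal from the starting 10 mg/L as 90%. Work it out for each run and report the mean and standard deviation.

The thing to weigh before calling that breakdown is whether the dye could just be soaking into the mortar. You lost only 0.5 mg/L in the dark, when the surfaces were freshest, and at 10 L/min the whole volume had already passed over them about 250 times. Uptake should slow as sites fill and the concentration falls, so it is a poor explanation for another 8.5 mg/L disappearing under the lamp. Aniline blue also fades in alkali, which could matter with cement, but holding the pH at 6.0–6.6 takes care of that. Spinning the samples deals with scattering from shed P25, so the 630 nm reading is a reasonable measure of the parent dye left.

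Don't subtract the lamp-only result from this figure. Dye destroyed directly by 254 nm light was still broken down by the reactor. Put that curve alongside the others to show how much difference adding the coated balls makes.

For the headline cell, I'd write “about 89% of parent dye degraded in 150 minutes of illumination, measured at 630 nm.”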